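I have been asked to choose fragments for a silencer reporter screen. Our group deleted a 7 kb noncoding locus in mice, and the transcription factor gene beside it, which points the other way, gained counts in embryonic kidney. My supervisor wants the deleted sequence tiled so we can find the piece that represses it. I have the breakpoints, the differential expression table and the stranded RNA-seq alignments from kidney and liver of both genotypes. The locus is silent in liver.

Tiling assumes that repression was lost, and the table cannot tell me that. If an unannotated antisense RNA starts outside the deletion and used to end inside it, it could now continue into the neighbor and be counted as that gene. Pointing the other way is no protection.

So my first job is to plot uniquely mapped kidney reads, each strand separately, through both flanking genes in both genotypes, zoomed to show faint signal. I will mark where wild-type transcripts really start and stop, then follow any that keep their promoter but lose their end.

If one reaches the neighbor, I will compare reads per kilobase per million mapped reads in the retained intervening DNA with the neighbor's gain in the same units. Similar amounts would make it a plausible source. I would confirm continuity by strand-specific RT-PCR, and I would expect no extension in liver if that promoter is off there.

An extension would put the screen on hold until restoring a terminator tests its role, since there may be no silencer to find. If good coverage shows none, tiling is reasonable, although the RNA or its transcription could still be responsible.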